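A virologist naturally assumes that infected cells will look damaged. Yet mild Newcastle disease vaccine vectors change some cell lines so subtly that infected wells are scored as clean, and the count comes out low. Any assay that watches for a consequence of an event misses the occasions when that consequence fails to follow.

Consider a case from gene regulation.

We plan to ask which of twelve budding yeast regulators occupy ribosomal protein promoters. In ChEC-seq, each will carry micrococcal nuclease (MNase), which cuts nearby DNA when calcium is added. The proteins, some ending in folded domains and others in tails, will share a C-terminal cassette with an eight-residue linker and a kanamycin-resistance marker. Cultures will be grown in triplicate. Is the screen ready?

Occupancy corresponds to infection, and cutting to visible damage. Just as the cell line determines whether infection shows, the construct determines whether binding does. A short linker can leave a fusion unable to cut, probably when the tagged end lies far from DNA. Real occupants could therefore be struck from the list, even while others give excellent maps.

Change the cassette first. Use about 33 residues: eight from the vector, then 3×FLAG with a few joining residues, all ahead of MNase. Shortening offers no assured gain in sharpness or orientation, and the latter is better sought by tagging the terminus closest to DNA. Score occupancy about 30 seconds after calcium addition, against a free-MNase control. A promoter peak that appears only late and has a poor motif needs independent confirmation.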